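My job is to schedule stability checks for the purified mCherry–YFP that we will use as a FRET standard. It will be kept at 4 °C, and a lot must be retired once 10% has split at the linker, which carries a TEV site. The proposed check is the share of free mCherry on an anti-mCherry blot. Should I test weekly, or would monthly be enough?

Either schedule depends on a threshold calculated from two unlike molecules. If the sign of damage is harder to detect than the intact material, an alarm comes late however often I look. My sign of damage is free mCherry, so I could keep approving a standard long after it had failed.

The risk is real: anti-mCherry blots can report five to nine times less cleavage than blots for YFP. That comes from a small body of evidence, with poor transfer an unconfirmed explanation. If my fragment gave a tenth of the fusion's signal, a lot at the retirement limit would show about 1%, and it would be over half split before showing 10%.

So calibration comes before the calendar. I will cut an aliquot completely with TEV protease and blot it beside an equal amount of fresh, intact standard. Product signal divided by intact signal gives k, and each stored sample gets scored as P/(P + kU), where P is its free mCherry signal and U its intact signal. I will start weekly, cross-checking with anti-GFP and with FRET scaled between fresh and fully cut material. I will move to monthly only if those corrected values show that splitting is slow enough.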